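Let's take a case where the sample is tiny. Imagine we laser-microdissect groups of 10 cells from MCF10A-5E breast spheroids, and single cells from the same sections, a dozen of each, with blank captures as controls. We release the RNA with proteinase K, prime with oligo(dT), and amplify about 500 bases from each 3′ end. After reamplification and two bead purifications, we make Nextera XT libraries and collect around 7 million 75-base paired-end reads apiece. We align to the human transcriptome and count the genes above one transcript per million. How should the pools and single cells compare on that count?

We should detect more genes in the 10-cell pools, with more consistent counts. A single cell holds only some of the population's transcripts, and sectioning and reverse transcription lose many of the rare ones. Ten cells give each gene more chances to be present and captured.

Could shallow sequencing flatten the difference? At 7 million reads, one transcript per million corresponds to roughly seven reads, or three to four if only half align. That blurs calls near the threshold in both groups, but we will still see most genes above it. The main limit is what entered each library, so the pools should come out clearly ahead.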